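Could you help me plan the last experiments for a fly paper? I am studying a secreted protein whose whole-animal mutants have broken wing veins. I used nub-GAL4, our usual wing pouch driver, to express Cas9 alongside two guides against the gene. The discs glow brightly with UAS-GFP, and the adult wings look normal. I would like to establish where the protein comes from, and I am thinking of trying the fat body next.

Keep the wing on your list. Tissue-specific CRISPR shares a weakness with Cre deletion: a trusted early driver can leave working alleles, and cells carrying them may supply their neighbors. GFP shows only that GAL4 is active.

First, sort pouch cells when veins are being specified and measure the fraction p of alleles disabled, allowing for large deletions and harmless in-frame repairs. The null cell fraction lies between max(0, 2p − 1) and p. At p = 0.7, 30–60% of cells retain a working copy.

Next, repeat with an independent pouch driver such as rn-GAL4. Even a later driver may expose a defect. Include controls with driver and Cas9 alone, score the veins broken in whole-animal mutants, and report the fraction of wings affected. If the drivers disagree, compare their editing efficiencies and expression domains.

Evidence on how often drivers miss defects is mixed, so let these measurements decide for your lines. Until near-complete loss is shown, write, "No vein defect was detected in adults of this genotype, but editing may be incomplete, so a wing requirement is not excluded."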